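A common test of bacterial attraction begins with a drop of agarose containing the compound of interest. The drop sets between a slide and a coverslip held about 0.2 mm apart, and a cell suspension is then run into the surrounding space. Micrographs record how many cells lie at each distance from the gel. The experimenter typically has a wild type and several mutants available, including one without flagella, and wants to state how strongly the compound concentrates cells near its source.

Use cells that swim but do not respond as the baseline. Non-swimmers may seem certain to lie evenly, but expect them to show an almost empty band beside the plug, followed by a plateau. Dividing by that profile exaggerates attraction without limit as their count nears zero.

The probable cause is a stagnant, cell-free layer that loading fails to displace, however well the suspension is mixed. Crossing a width w takes about t = w²/(2D), where D is roughly 0.2 µm²/s for non-swimmers and effectively a few hundred for swimmers. An illustrative 50 µm takes swimmers seconds and non-swimmers nearly two hours.

1. Prepare two controls: wild type with a buffer-only plug, and a swimming mutant lacking the relevant receptor with an attractant plug. Neither should accumulate appreciably. The mutant also accounts for metabolism of the attractant.
2. Set zero distance at the gel boundary, since the first cells may lie farther out.
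3. Image every condition at the same time, 15 to 30 minutes after loading, on opposite sides of about four independent plugs.
4. Measure density in bands parallel to the edge, no wider than about 10 µm. Divide each profile by its distant plateau.
5. Estimate the gap as the distance at which non-swimmers reach half their plateau.
6. Calculate enrichment as normalized test density divided by normalized swimming-control density. If taking fluorescence ratios, omit nearly empty bands, which report background.

The evidence comes from flagellin-deficient Escherichia coli in one chamber design, with the mechanism untested and no general width established. Check your chamber by loading non-swimmers around a buffer-only plug. A loading gap should appear immediately, exclude inert cell-sized beads, and admit swimmers. Exclusion of swimmers suggests a gel skirt or misplaced boundary, while a widening gap suggests flow.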